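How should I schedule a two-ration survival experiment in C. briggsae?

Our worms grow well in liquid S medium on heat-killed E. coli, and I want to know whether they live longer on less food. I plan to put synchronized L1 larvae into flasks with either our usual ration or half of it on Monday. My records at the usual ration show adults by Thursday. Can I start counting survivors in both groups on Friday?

Raise every larva on your usual ration, then wash the young adults and split them between rations. Heating probably destroys nutrients that larvae need, so even halving killed food can send C. elegans into dauer arrest, although live food may tolerate roughly thirtyfold dilution. Your half-ration flasks could hold no adults on Friday. The evidence is thin, and C. briggsae may differ. If restriction must begin at L1, first try that ration with your actual food batch for a week, and set dates only if nearly all the larvae mature.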